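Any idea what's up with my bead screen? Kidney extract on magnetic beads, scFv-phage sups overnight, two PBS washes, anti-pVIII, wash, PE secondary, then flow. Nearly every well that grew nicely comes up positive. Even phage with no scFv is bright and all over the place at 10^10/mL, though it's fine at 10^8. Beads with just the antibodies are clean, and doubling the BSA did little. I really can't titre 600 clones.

Your best bet is that phage particles themselves are sticking to the beads at high concentration, so the screen is mostly reporting phage yield. Well-grown cultures commonly reach 10^10 to 10^12/mL, where your no-scFv control already misbehaves, and two PBS washes won't shift that.

First try skipping those two washes. Add anti-pVIII at 1 µg/mL straight into the bead/phage mixture, shake for an hour at room temperature, then wash and add secondary. This can flatten background across titres, probably because free phage soak up excess antibody.

You needn't titre everything, just about six typical wells. Compare both wash orders on no-scFv phage from 10^8/mL up to your highest titre, since the benefit may not hold above 10^10/mL or with more antibody. Include a known binder if you have one, as positives could dim too. If background stays low and flat and binders stand out, screen that way.

Otherwise, I'd change these together:

- Dilute the supernatants. Don't go further than necessary, since only a minority of phagemid particles usually display an scFv.
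- Bind for one hour at room temperature with mixing, as overnight gives background time to accumulate.
- Wash five times with PBS plus 0.1% Tween 20, resuspending fully, and move the beads to a fresh plate before staining.
- Preblock both beads and phage for 30 to 60 minutes in 2% milk or 1% casein with 0.05% Tween. Changing blocker often helps more than adding BSA.

Pilot this with a dozen clones, no-scFv phage grown alongside them and any known binder. Test 1:10, 1:100 and 1:1,000 on both kidney beads and BSA-coated beads. Take the least dilute condition where the negative stays near baseline.

If empty phage still lights up both bead types, preabsorb the supernatants on blocked blank beads or try another bead surface. If it only sticks to kidney beads, the extract is the sticky part, so try 0.3 to 0.5 M NaCl in the washes and coat with less extract, freshly clarified.

For the full screen, shortlist clones at least two to three times above both empty phage and their own control beads, then titre only those and retest at matched input. If nothing separates binders from background, screen soluble scFv from periplasmic extracts using its tag, which removes phage stickiness altogether.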